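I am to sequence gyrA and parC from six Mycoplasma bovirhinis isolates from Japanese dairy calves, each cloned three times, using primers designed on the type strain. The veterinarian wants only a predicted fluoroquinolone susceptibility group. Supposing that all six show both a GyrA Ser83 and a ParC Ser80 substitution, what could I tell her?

Mixed cultures could pair mutations from different strains, but cloning disposes of that.

I am also using primers fitted to one strain on its varied relatives. A narrow detector overlooks divergent forms of its target, which misleads whenever the only evidence lies in the overlooked form. Japanese isolates commonly carry a second homolog, parC′, that needs its own primers, and a Ser80 change confined to it leaves parC looking deceptively normal.

My six may well carry it. Could it reverse my answer? A GyrA Ser83 change plus a Ser80 change in either homolog suffices, and I would already have both. Whether parC′ were mutant, wild type or absent, the call would stand. I would keep to the two reactions and report predicted low susceptibility for all six.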